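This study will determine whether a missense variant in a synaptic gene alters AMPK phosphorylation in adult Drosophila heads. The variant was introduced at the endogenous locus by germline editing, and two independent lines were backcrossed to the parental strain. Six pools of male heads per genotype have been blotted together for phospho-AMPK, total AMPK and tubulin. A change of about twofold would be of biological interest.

The parental strain will serve as the reference. A driven non-targeting hairpin is needed when neuronal RNAi is used, because hairpin expression can increase head phospho-AMPK by itself. These edited flies express no hairpin, so that control does not apply.

We will model the log phospho-to-total ratio with genotype as the predictor and gel as a blocking factor. Each edited line will be compared with the parental strain and reported as a fold change with a 95% confidence interval. A consistent change in both lines will support an effect of the variant.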